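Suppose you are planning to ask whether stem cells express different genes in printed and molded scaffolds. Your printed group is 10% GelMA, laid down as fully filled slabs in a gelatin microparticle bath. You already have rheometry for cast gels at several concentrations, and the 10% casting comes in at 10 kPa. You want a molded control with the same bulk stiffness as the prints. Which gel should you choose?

Many of you will pick the 10 kPa gel. The more cautious will allow for some extra water and a few gaps, and pick one near 3 kPa. Even that control could be five times too stiff, and you might credit printing with an expression change that stiffness caused.

Expect these prints to be more than an order of magnitude softer than the cast ink. We think gelatin particles get caught inside and melt out, although dilution and weaker curing may contribute. Setting infill to 100% only tells the nozzle where to travel. This loss can matter more than whose GelMA you buy or how functionalized it is.

So begin by dividing by fifteen to twenty. You are now looking for a control around 0.6 kPa, possibly lower. That is a rough guide with a slim evidence base, so your next job is to check it.

Print on three separate occasions, write down the pressure each time, and cast some of the same ink. Clear away the bath, punch 8 mm discs, and put both kinds between sandpaper-covered parallel plates at 37 °C, 1% strain and 0.1 rad/s. Take your error bars from the prints, because tidy cast replicates will flatter you.

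Next, leave spares in your culture medium for a day at 37 °C. Avoid substituting phosphate-buffered saline, which can inflate swelling. Weigh them wet, freeze-dry them, and divide wet mass by dry mass. A doubling relative to castings fits with severe softening. Please don't square that two and announce a fourfold loss, because you will fall well short.

Now choose the casting that matches your measured prints, and recheck with each new lot, supplier or bath. Measure both groups again during the first week, since thriving cells can soften them. Finally, remember that you have matched bulk stiffness, and an individual cell may feel something different.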